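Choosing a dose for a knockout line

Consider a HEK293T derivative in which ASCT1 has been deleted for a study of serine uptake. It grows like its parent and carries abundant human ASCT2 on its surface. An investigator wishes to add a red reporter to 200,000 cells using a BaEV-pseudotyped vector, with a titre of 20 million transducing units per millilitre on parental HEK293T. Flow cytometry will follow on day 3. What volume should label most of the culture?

The dose can be calculated directly from the parental titre. Such a titre becomes misleading when a human target lacks ASCT2 and must rely on ASCT1. In HEK293T cells with overexpressed, tagged receptors, that route admits BaEV vectors hundreds of times less efficiently. Here the deleted gene is ASCT1. The efficient receptor remains plentiful, and the line closely resembles the cells used for titration, so the stated titre applies.

Choose a multiplicity of infection of 3, which transduces most cells of this kind. The required volume is the cell number multiplied by the multiplicity, divided by the titre. For 200,000 cells, this gives 600,000 transducing units, contained in 30 microlitres of stock. A margin of 20% for counting and pipetting error brings the volume to 36 microlitres.

There is no reason to change envelope, spin the plates or arrange a large sort. Add 36 microlitres under the conditions used for titration, keep a mock well for setting the fluorescence gate, and read the culture on day 3 as planned.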